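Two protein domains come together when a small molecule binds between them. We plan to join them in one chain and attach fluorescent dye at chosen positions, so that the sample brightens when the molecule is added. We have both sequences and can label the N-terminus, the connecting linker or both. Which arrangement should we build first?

Tryptophans dim a dye on contact, and binding relieves part of that dimming. Let Fden be the unquenched brightness, q the fraction quenched without ligand, and r the share of that quenching released. Then F0 = Fden(1 − q) and Fsat = F0 + rqFden, so Fsat/F0 = 1 + rq/(1 − q).

Raising q helps only if r holds up. Start with one N-terminal dye and put the domain richer in tryptophan directly after it, where contact is likely. A second dye in the linker may add quenching that binding never releases, lowering r and the response. These rules rest on one domain pair, so compare both orders if you can.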